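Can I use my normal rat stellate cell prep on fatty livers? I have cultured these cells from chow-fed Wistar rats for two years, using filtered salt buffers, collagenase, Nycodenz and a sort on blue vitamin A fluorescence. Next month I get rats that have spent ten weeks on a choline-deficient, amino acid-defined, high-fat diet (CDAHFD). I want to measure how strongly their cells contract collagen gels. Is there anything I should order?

Best answer: Order antibiotics. In mice, this diet can give consistently contaminated preparations even when the same hands keep chow cultures clean. The likely cause is gut bacteria lodged in the liver, which no buffer filter can reach.

That is not established for rats, so check first. Plate one diet preparation, one chow preparation and buffer alone, and look at them every day. If only the diet wells grow bacteria, suspect the organ and follow up with liver 16S qPCR.

In that case, put penicillin at 200 U/mL, streptomycin at 200 µg/mL and gentamicin at 70 µg/mL in all buffers after the EGTA perfusion, and retain antibiotics in culture. These are working mouse doses that might affect contraction, so match them in your controls.

Also look for green emission under 488 nm excitation, with chow cells as the baseline. In mice, around a third of gradient cells are green, fragile and packed with droplets. They appear to be stellate cells, so don't assume fibrosis leaves only droplet-poor ones. Collect them separately, and check desmin, CD45 and F4/80 for macrophage carryover.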